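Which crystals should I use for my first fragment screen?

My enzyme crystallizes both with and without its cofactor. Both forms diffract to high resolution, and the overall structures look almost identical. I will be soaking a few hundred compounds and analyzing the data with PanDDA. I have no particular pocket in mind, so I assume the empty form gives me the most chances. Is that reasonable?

A quick apo hit list could mistake moving loops for ligands. Without cofactor, nearby loops may vary between crystals and flood PanDDA with false events, despite excellent diffraction and matching folds.

Unless you need the cofactor pocket, co-crystallize with saturating cofactor. Aim for L/(L + Kd) above 0.95, where L is free cofactor in the drop. For NAD, try 5 mM. You sacrifice little, since that pocket's ligands tend to be unselective.

The evidence is thin, so check about 40 solvent-only crystals for recurring loop events before committing your library.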